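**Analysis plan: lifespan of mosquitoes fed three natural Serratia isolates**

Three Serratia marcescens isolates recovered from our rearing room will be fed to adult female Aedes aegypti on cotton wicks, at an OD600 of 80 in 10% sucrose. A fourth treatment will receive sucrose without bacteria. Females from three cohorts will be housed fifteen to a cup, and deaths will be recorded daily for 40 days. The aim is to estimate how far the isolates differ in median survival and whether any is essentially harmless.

**Primary comparison.** Isolates will be compared in cups supplied with separate drinking water. Offering only the suspension would encourage feeding, but would add water restriction to infection. This can remove a few days of life with a virulent isolate and ten or so with a mild one, compressing their difference and making a harmless isolate appear harmful. Sucrose controls offer no correction, since their food is itself a clean drink.

**Allocation.** Every cohort will be divided among all four treatments, both with and without water. Support for the sizes above is narrow, and the cups without water will show what holds for our colony, humidity and schedule. If mosquitoes are scarce, cups with water take priority.

**Maintenance.** Sterile water will be continuously available on its own wick, replaced daily and positioned so that it cannot exchange liquid with the sugar. Sugar wicks will follow one renewal schedule. Exposed groups will receive no uncontaminated sugar.

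**Infection check.** Because water may reduce bacterial intake, six guts from spare cups in each of the eight groups will be plated on selective agar at 24 to 48 hours. We will require at least four positives per exposed group and none in controls. Counts will be repeated on day 6, where survivors allow, to look for clearance.

**Estimation.** For every treatment we will calculate:

Water effect = median survival with water − median survival without water.

Medians that are not reached will be reported as such. A Cox model will contain treatment, water and their interaction, with a random effect for cup and stratification by cohort. The interaction tests whether water changes the differences between isolates.

**Interpretation.** The two conditions will be reported separately. Mortality above control levels despite water will be considered unlikely to reflect thirst alone. A benefit from water at comparable gut loads will suggest water stress, while a benefit with reduced loads may reflect lower exposure or clearance. No isolate will be called harmful solely on the evidence of cups without water.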